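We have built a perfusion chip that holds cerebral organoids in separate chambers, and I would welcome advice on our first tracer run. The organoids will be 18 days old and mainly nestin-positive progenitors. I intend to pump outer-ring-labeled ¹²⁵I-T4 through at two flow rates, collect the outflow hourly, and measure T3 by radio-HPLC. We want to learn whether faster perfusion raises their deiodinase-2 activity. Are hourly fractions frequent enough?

Make the tissue your main sample. Outflow has the same weakness as medium in a dish: it contains only the T3 that escapes the cells intact. At this stage there may be none to detect, however often you collect. Progenitors might store it or degrade it through deiodinase-3, and the cause has not been established.

1. Run both flow conditions without tracer, recover the organoids at the same age, and sonicate washed pools on ice in phosphate-EDTA-sucrose buffer.
2. Give every reaction 10 nM nonradioactive T3 as a competitor for deiodinase-3.
3. As initial conditions, use 60 µg protein, 20 mM dithiothreitol, 1.5 nM T4 and 100,000 cpm of freshly cleaned tracer per 200 µL. Include tubes without tissue.
4. Try one, two and three hours at 37°C to find a linear interval using under a fifth of the substrate.
5. Extract each complete mixture with two volumes of chilled methanol before radio-HPLC.

Multiply twice the blank-corrected proportion of counts in T3 by pmol T4, and express it per mg protein per hour. This tells you whether flow changed the tissue's enzyme capacity.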